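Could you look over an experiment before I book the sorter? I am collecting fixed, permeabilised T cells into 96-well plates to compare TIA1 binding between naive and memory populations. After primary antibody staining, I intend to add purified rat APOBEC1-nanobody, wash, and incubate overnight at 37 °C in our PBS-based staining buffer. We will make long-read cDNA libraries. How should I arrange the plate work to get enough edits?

The essential change is a buffer exchange before warming. PBS contains about 140 mM NaCl, and roughly half that can make this fusion's editing invisible by Sanger sequencing. Long reads cannot recover edits that were never made.

First, check your enzyme, because not every lab sees the same behaviour. Incubate 1.2 µM fusion with 0.1 µM test RNA overnight at 37 °C in 20, 50, 75 and 150 mM NaCl, counting storage salt and including a no-enzyme well. About 25% editing at the lowest concentration is good.

Next, bind at around 1 µg/mL and wash in PBS, keeping the plate on ice. The cold saline pauses the enzyme while it finds the antibody.

Then rinse the pellets twice in chilled 20 mM Tris pH 7.5 with 20 mM NaCl, 5 mM DTT and RNase inhibitor, emptying each well thoroughly. Leave them in this overnight at 37 °C, as 25 °C is too cool.

Allow three replicates per population, plus buffer-only and no-primary wells to assess background.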